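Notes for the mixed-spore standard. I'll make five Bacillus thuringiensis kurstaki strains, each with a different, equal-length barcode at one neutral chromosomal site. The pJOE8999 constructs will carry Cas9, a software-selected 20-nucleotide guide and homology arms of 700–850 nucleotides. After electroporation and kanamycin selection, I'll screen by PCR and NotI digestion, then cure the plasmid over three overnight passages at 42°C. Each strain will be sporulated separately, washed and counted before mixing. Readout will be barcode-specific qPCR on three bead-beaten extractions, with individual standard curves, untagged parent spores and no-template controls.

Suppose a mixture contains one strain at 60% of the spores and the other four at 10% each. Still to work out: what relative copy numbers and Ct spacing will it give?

Cas9 can tolerate some mismatches to its guide, so it could cut elsewhere and leave a mutation that PCR and NotI screening at the barcode site would miss. For that to alter this result, a near match with an adjacent PAM would have to exist, the cell would have to survive the cut, and the mutation would have to change the barcode copies recovered per counted spore.

Each step is unlikely. A genome of roughly 6 Mb offers few close matches to a software-selected guide, and an off-target break in Bacillus usually kills the cell or is repaired accurately by recombination. Even a mutation that reduced growth or sporulation would only lower the yield of that batch, because each strain is counted after sporulation and before mixing. The strains never compete, and bead beating releases their DNA without germination. Off-target cutting therefore gives no reason to change the prediction.

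With one barcode at the same locus in every strain, copy numbers should follow spore numbers at 6:1:1:1:1. An extract containing 100,000 barcode copies in total should give about 60,000 for the major strain and 10,000 for each of the others. Losses during extraction will reduce all five similarly.

At 100% amplification efficiency, the sixfold difference corresponds to log2(6), or 2.58 cycles. At 90% efficiency it is about 2.8 cycles. If the major strain crosses threshold at Ct 22.0, the other four should cluster around 24.6 to 24.8. Raw Cts may be offset somewhat between assays, so I'll convert each to copies with its own standard curve before calculating proportions.

The three extractions should agree within a few tenths of a cycle, while parent spores and no-template controls should give no specific product. The expected result is one barcode at about 60%, appearing roughly 2.6 cycles ahead of four at about 10% each.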